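Dear student,

Have you ever wondered what your filters discard? Genome analysts look for stretches of DNA that mobile elements have dragged to new sites. If they insist on a minimum length, they lose the tiny stretches, which are just as real, and undercount the events.

Likewise, biochemists may accept two membrane proteins as partners only if capturing either brings down the other. True pairs often work in just one direction, perhaps because they separate during capture. Each rule mistakes the clearest cases for all cases.

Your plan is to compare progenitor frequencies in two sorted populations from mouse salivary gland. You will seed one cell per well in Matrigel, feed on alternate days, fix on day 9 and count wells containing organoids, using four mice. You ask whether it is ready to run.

Not yet, because you require conspicuous growth, and such demands selectively erase weak positives. Your small clones correspond to those short DNA stretches. If one population makes more of them, it will seem to have fewer progenitors. Mammary luminal progenitors are undercounted about twofold this way. I can only suspect it in your tissue, but fixation would prevent you from checking.

Keep the cultures alive. Record what you see, then dissociate every well, blanks included, and replate individually in a colony assay that supports both populations. Tabulate appearance against colony formation for each, which should reveal any unequal losses. Report how many wells were productive separately from how many colonies each produced.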